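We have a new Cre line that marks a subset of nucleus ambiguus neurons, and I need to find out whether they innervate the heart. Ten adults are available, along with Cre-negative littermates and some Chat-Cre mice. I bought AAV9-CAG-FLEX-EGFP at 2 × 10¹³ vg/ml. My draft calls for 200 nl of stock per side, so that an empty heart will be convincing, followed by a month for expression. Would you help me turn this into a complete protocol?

The most important change is to use far less virus. Sudden toxicity has been reported two to three weeks after AAV delivery to the ventrolateral medulla. Your mice could recover beautifully from surgery and still fail to reach the end of the month. The mechanism is unknown, although this region controls breathing, swallowing and blood pressure.

Start by combining 1 µl of stock with 9 µl of chilled sterile PBS. That gives 2 × 10¹² vg/ml, within the suggested 1–2 × 10¹² range for this type of reporter.

Inject only the right nucleus, which is enough to label cardiac ganglia. Cardiac neurons are spread along its length, so give 50 nl at three rostrocaudal levels roughly 300 µm apart. Leave the pipette in place for five minutes each time.

Record the dose as vg = titer (vg/ml) × volume (nl) × 10⁻⁶. You will deliver 3 × 10⁸ vg, whereas your draft delivers 4 × 10⁹ per side, about thirteen times as much.

Before committing your ten animals, follow a few Chat-Cre mice on this lot for the whole month. The toxicity is a practical observation with no known threshold, and evidence for low-dose labeling is slim, so the pilot tests both. Define humane endpoints beforehand and assess weight, breathing and activity every day, particularly from week two. Late decline calls for a smaller dose.

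Perfuse at three to four weeks. Stain heart sections for EGFP and the ganglion marker PGP9.5, and suppress autofluorescence with 0.1% Sudan Black. If axons are faint, work on detection first.

Finally, examine the brainstems. EGFP should be in ChAT-positive ambiguus cells and absent from the dorsal motor nucleus of the vagus, which also supplies the heart. Cre-negative littermates should be blank. What makes an empty heart convincing is a well-placed injection alongside Chat-Cre controls that show cardiac fibers at the same dose.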